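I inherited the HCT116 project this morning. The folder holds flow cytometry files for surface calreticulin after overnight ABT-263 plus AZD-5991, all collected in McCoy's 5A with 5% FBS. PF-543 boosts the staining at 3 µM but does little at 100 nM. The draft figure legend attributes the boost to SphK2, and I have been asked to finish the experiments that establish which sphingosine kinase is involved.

I can see why the legend says SphK2, since PF-543 hits SphK1 at low nanomolar doses and SphK2 at around 1.25–2.5 µM. But every well contained serum, and serum carries sphingosine-1-phosphate (S1P). Cells with no SphK1 activity could still get its product from the medium. Proving target engagement or ruling out drug binding to serum would not settle this, and even a knockout could be masked. I'll leave the isoform unassigned and change the serum first.

1. I'll plate in complete medium for 24 hours, rinse, and give every treatment in 5% delipidated FBS. A parallel plate gets ordinary FBS, from the same lot if possible.
2. I need a submaximal stimulus in each medium, because lipid-deprived cells may be more sensitive. In delipidated serum I'll start near 0.25 µM ABT-263 plus 0.125 µM AZD-5991.
3. I'll titrate PF-543 in both media, with and without mimetics, co-treating for 20–24 hours before staining. My deciding dose is 100 nM, and I'll regard 5 µM as nonselective.
4. For each medium, I'll calculate enhancement as the signal with mimetics plus PF-543 divided by the signal with mimetics alone.
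5. I'll have S1P measured in our ordinary medium and restore that concentration, bound to albumin, in delipidated wells. If S1P is responsible, any nanomolar effect should shrink.
6. I'll check genetically in delipidated serum, where SphK1 overexpression should lower calreticulin if this isoform matters. Micromolar ABC294640 won't serve as a SphK2 control because it engages SphK1 too.

If 100 nM works after lipid removal, I'll write that SphK1 inhibition appears sufficient in that medium. If I still need micromolar drug despite confirmed SphK1 inhibition, SphK2 or another target becomes likelier.

The masking explanation is unproven and rests on one cell line. Delipidation also changes other lipids and possibly free drug levels, so I need the add-back before I blame S1P.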